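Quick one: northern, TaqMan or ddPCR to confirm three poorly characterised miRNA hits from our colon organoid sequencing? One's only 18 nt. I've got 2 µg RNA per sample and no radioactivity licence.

I'd use TaqMan, which needs only about 10 ng per RT reaction. ddPCR is better if Cq values exceed about 32, but neither proves that a hit is a miRNA.

1. Check MirGeneDB and align the reads against tRNA, rRNA, snoRNA and Y RNA before ordering. The 18-mer particularly could be a fragment.
2. Match each assay to your dominant sequenced isoform, since end variation affects detection.
3. Test at least three independent organoid preparations with no-RT and matrix-only controls, normalising to two or three miRNAs that were stable in your sequencing.

If a hit is abundant but doubtful, run a northern with a DIG-labelled LNA probe and EDC crosslinking, looking for a discrete mature band and a roughly 60 nt precursor. Pool spare RNA to reach 5 to 10 µg.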